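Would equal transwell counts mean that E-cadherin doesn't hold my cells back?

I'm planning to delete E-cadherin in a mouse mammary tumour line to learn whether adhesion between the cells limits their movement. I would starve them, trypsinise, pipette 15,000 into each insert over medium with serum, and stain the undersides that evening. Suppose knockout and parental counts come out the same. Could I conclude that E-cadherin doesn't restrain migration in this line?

Best answer: Not yet, because that design can give a false negative. In starved A375 melanoma cells, controls migrate less than NECTIN1 knockouts after settling densely, but about equally when sparse or exposed to attractant straight away, probably because they lack adherens junctions. Treat that as a risk to check in your mouse line.

Seed both genotypes densely, starting with 40,000 cells per 6.5 mm insert. Give one set 12 hours on the membrane without serum, IGF1 or insulin before moving it over serum. Expose another set immediately, keeping total starvation equal. At transfer, use spare inserts to check viability, stain junctions and count cells already underneath. Subtract those early crossers and compare absolute counts.

If settling lowers parental migration and opens a gap, your original design was hiding an effect. If the same gap appears both ways, you can skip settling. Parental cells without junctions leave your question untested. Report a negative for these conditions only when neither set shows a gap, migration is measurable and the parental cells have junctions.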